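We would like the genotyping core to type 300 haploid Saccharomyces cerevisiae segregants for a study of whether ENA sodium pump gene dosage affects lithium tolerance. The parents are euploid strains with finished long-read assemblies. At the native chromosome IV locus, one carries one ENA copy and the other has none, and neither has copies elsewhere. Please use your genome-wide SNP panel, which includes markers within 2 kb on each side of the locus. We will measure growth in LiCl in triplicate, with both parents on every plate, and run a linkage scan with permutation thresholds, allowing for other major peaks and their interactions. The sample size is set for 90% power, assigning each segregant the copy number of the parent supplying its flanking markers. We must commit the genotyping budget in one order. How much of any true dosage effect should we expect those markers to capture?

The markers will capture a dosage effect to the extent that they predict which segregants actually carry ENA, so I need to consider how marker and gene could part company in a single meiosis.

Ordinary crossing over is the obvious route. Yeast averages roughly a third of a centimorgan per kilobase, so I would expect a marker 2 kb away to separate from the locus in under one percent of spores. With a marker on each side, perhaps four of the 300 would have flanks that disagree, or somewhat more near a hotspot. Those cases are visible, and interval mapping handles their uncertainty. A double crossover hidden within so short a stretch should be vanishingly rare.

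My more serious worry with ENA would normally be its structure. Many strains carry a tandem array, and unequal exchange between repeats can produce new copy numbers that flanking SNPs do not report. Here, though, one parent has a single copy and the other has none, so there is no ENA array to misalign. The finished assemblies also rule out collapsed repeats and copies segregating elsewhere, while euploid parents make an extra chromosome IV an occasional accident at most. Gene conversion could add or remove the gene while sparing both markers, but I would expect that in very few spores.

A small error rate costs little. With two equally common classes, misassigning one percent of segregants shrinks the estimated difference between them by about two percent, and the variance explained by about four percent. Other lithium tolerance loci could obscure or modify the effect, but the scan already allows for them. A tightly linked variant could also contribute to the peak, though counting ENA copies directly would hardly separate the two, since it would give nearly identical genotypes.

I therefore expect the markers to capture essentially all of the true effect of one copy versus none, probably 95 percent or more of the variance it explains. I am confident enough to order the SNP panel as planned, without a separate copy number assay.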